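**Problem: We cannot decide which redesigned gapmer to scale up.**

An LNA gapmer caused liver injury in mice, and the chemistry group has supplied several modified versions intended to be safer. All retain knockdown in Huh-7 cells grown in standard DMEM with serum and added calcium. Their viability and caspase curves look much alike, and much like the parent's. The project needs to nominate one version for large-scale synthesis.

**Likely cause.** You cannot measure an improvement until the parent shows its toxicity. The glucose in standard DMEM lets Huh-7 cells sustain themselves through glycolysis, cushioning the mitochondrial damage thought to contribute to gapmer injury. Choosing on potency now could send an equally harmful version to synthesis.

**Remedy.** Retest with galactose as the sugar, so that survival depends on respiration.

1. Add 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂ to 43.55 mL glucose-free DMEM. Oligo brings the total to 50 mL. Check the bottle, because low-glucose DMEM will not serve.
2. Make the same medium with glucose for parallel plates.
3. Apply the parent, every redesign and a known tolerated oligo at concentrations rising to about 2–3 µM.
4. Sample between two and five days, and select the times giving the widest gap between parent and tolerated oligo. Allow about three days for cell loss.
5. Remove background and express each reading as a fraction of oligo-free cells in identical sugar and calcium. This corrects for the sugar's own effect on growth.
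6. Proceed only when untreated galactose cells are healthy and the parent clearly differs from the tolerated oligo. Use those two oligos to set your limits.

**Making the choice.** Prefer a version that preserves knockdown while resembling the tolerated control across the galactose series. Count concentration-dependent death or caspase activation against a version even if it looks clean in glucose. Check finalists beside the parent with propidium iodide for death and JC-1 for depolarization.

**If the parent still looks harmless.** Do not rank the redesigns with this assay. The injury could involve immunity or a mouse-specific RNA. Experience with gapmers in galactose is limited, so test other compounds with known animal outcomes, and confirm any nominee's tolerability in vivo.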